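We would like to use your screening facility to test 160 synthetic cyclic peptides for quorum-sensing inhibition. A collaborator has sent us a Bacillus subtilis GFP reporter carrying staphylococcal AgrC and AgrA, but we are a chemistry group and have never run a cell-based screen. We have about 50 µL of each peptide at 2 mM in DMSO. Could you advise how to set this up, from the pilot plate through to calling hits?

I'd screen at 10 µM in duplicate against a fixed dose of the activating peptide (AIP), then retest anything that lowers GFP without slowing growth. This needs under 10 µL of each stock, including follow-up.

1. Ask your collaborator for the growth conditions, antibiotics, any inducer, matching AIP and a known inhibitor. For S. aureus AgrC-I, use AIP-II, since AIP-III inhibits in Staphylococcus but can activate in Bacillus. Request a constitutive GFP strain too.

2. Run a pilot in a black, clear-bottom 96-well plate. Dilute an exponential culture to OD600 0.05 and shake 100 µL per well at 37 °C. Titrate AIP from 0.1 nM to 10 µM, reading OD and GFP (485/520 nm) for up to 24 hours. Include wells without AIP, because basal AgrA activity can leave only a twofold window. If so, try less inducer. Choose the earliest strong readout and the dose giving about 80% activation, and check that 0.5 to 1% DMSO is tolerated.

3. Test half a plate of AIP alone against half with inhibitor added, on two days. Proceed when Z-prime, which measures control separation relative to noise, reaches about 0.5.

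4. Screen 80 peptides per plate, with eight AIP-only wells, four inhibitor wells and four without AIP, all at matched DMSO. Freshly dilute 1 µL of stock into 19 µL of medium, check for precipitate, and add 10 µL to 90 µL of cells just before the AIP. Repeat another day with positions shuffled, making four plates. Run two more with peptides but no AIP.

5. Subtract medium background, divide GFP by OD, and scale to each plate's controls. Call hits at 50% inhibition or more in both runs, with growth above 80% of control. If none qualify, rescreen at 20 µM.

6. Confirm hits with eight-point, threefold dilutions, and drop those that also dim constitutive GFP. An IC50 that rises with more AIP suggests competition at AgrC. Test the best in Staphylococcus itself by RNAIII qPCR. Include a few peptides that activated alone, especially close AIP analogues, since they may miss your cutoff yet inhibit there.

Keep AIP in frozen, single-use DMSO aliquots and buffer the medium near pH 7, because thiolactones hydrolyze in alkaline conditions.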